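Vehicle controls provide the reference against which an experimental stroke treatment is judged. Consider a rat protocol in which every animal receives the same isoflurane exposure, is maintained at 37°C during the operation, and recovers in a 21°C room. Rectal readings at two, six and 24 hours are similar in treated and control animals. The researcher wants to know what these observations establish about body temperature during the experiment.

They establish agreement at three moments, all later than the likely low point. Between the operating table and the first reading, both groups may have cooled to around 34.5°C, with the minimum about three quarters of an hour after waking. A rat can be alert and largely free of isoflurane while still losing heat faster than it makes it.

Ischemia cannot be relied upon to fill this deficit. Fever is associated with hypothalamic involvement, and hypertensive rats may remain near 37–38°C after filament occlusion even in warmed cages. Early cooling after stroke is nevertheless an inference from modest evidence in animals without it, and should be verified locally.

To do so, implant loggers in sham and stroke rats and sample at five-minute intervals for a day, noting cage-side air temperature. Examine individual minima, their timing, and minutes below 36°C. Provide about six hours of recovery with half of each cage over a 37°C mat, extending this if temperatures fall afterward. Because cold protects the brain, a treatment effect needs confirmation in animals shown to have stayed warm.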